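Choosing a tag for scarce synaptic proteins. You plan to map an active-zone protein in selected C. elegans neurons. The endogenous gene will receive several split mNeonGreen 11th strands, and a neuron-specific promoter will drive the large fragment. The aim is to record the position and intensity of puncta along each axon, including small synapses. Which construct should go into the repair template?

The customary choice is to repeat the native strand and expect proportionally brighter puncta, but copy number can be a poor guide. In HeLa cells, H2B bearing four native mNG3A strands is only around a third brighter than H2B bearing one. That is grounds for testing your variant in worms.

Check: Compare one and four copies on the synaptic protein, using the same large-fragment strain and a co-expressed reference. If four give more than about double, the native strand is adequate up to that length.

Remedy: For weaker gain or longer mNG3A arrays, remove residues 14–16, Asp-Met-Met, from each repeat. Append one or two aspartates, with or without changing phenylalanine 12 to tyrosine. This helps mNG3A in mammalian cells, while in worms or other split variants it is only a candidate fix. Test full-length arrays next to the native array. Compare puncta with an independent synaptic marker, especially in strongly expressing neurons, because aggregates can resemble synapses.

Choice: Insert four native copies if they pass and suffice. Otherwise, insert the brightest correctly localized, nonaggregating variant that outshines its native counterpart.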